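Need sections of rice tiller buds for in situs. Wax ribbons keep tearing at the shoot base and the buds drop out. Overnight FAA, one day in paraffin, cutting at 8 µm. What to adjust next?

Poor infiltration is the likeliest cause, as one day in wax is short for rice shoot bases.

- Trim to 3 to 5 mm, remove roots and outer sheaths, and vacuum infiltrate with fresh, cold FAA. Keep fixation overnight.
- Dehydrate and clear thoroughly, then give three to four days in wax at 58 to 60°C, changing it twice daily.
- Cut at 10 µm, moving to fresh blade often because silica blunts it. Dry overnight on charged slides at 42°C.

A soft or chalky block centre confirms poor processing, whereas tears that move with the blade mean nicks. For existing blocks, try re-infiltrating, or soak the face in ice-cold RNase-free water for 15 minutes if the tissue is just hard. If tearing persists, use younger plants.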